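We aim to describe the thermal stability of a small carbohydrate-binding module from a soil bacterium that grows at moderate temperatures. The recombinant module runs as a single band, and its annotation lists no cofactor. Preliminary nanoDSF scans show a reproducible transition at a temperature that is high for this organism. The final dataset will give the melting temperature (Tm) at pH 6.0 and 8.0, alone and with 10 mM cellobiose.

The preliminary Tm will be labelled "as purified". Surface histidines, carboxylates and terminal amines can collect zinc or other metals from reagents and hold them through chromatography. Metal bound to the folded module would raise Tm while leaving the curve sharp. Retained sugar is therefore only one possible explanation. The frequency and typical size of the metal effect are not established, so we will measure it here.

1. We will divide the protein and reserve half untreated, along with some untreated buffer and cellobiose.
2. Because fresh Chelex resin is alkaline, we will wash it and equilibrate it in each assay buffer until the pH is steady.
3. Protein, buffer and cellobiose will each be mixed gently with about 50 mg of resin per mL for an hour. The sugar must be included, since a 0.1 mol% impurity at 10 mM would return 10 µM metal to the sample.
4. We will remove the resin, transfer to metal-free plastic, and remeasure pH and protein concentration.
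5. Treated and untreated protein will be melted with and without cellobiose, in triplicate, at one concentration and ramp rate. Both pH values need the full comparison, because histidine binds metal better above about pH 6.5.
6. We will calculate the treatment effect as Tm(untreated) − Tm(treated), and the sugar shift as Tm(treated, with cellobiose) − Tm(treated, alone).

A treatment effect clearly beyond replicate scatter will prompt three checks. About 1 mM EDTA should give a similar Tm, a second treatment should lower it no further, and about one equivalent of the suspected metal should raise it again, which argues against protein damage. ICP-MS can identify the element.

We will report the treated baseline with its preparation, unless the metal proves to be a native component. If neither chelator changes Tm, exchangeable metal is unlikely to matter, while retained sugar and intrinsic stability remain possible.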